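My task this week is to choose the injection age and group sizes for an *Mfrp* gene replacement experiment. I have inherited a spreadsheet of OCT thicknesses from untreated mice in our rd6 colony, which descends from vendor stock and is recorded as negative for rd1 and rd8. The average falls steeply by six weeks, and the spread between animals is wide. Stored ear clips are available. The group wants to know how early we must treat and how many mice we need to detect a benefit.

Each thickness in this spreadsheet results from all the retinal mutations a mouse inherited, whether or not anyone typed them. Vendor-derived rd6 colonies can hold *Pde6b* rd10, which escapes the exon 7 rd1 test because it is in exon 13. Carrier pairs yield around 25% homozygotes, whose outer nuclear layer is gone by six weeks. Mixed into my baseline, they would lower the mean, inflate the variance and push me toward needlessly early treatment. Supplying *Mfrp* would not correct their *Pde6b* defect, either.

So I will genotype before calculating. For the ear clips and all breeders, I will amplify exon 13 and Sanger sequence c.1678C>T, calling coding-strand C wild-type, C plus T carrier, and T homozygous. Only rd6 homozygotes without rd1, rd8 or rd10 will supply baseline values or parent the treatment cohort. Their pups will have OCT at four and six weeks, where a badly thinned or detached subset would flag something I have not tested.

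With just one colony as precedent, I cannot assume rd10 explains our spread until I see the traces. Then I can take the injection age from the clean animals' decline and the group sizes from their variance.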